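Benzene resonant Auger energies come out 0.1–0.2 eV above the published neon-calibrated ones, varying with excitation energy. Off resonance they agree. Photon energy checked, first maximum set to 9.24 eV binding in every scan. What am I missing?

Most likely the problem is setting the first maximum to 9.24 eV. That is benzene's adiabatic ionisation energy, and it works off resonance because the vibrational origin dominates. On resonance, nuclear motion in the core-excited state shifts intensity into higher vibrational levels, by an amount that depends on excitation energy. Pinning that maximum to 9.24 eV makes binding energies too low and kinetic energies too high, which matches your sign if you are comparing kinetic energies.

1. Remove the individual shifts and apply the kinetic energy correction from the nearest off-resonance scan with the same analyser settings. Interpolate in time if you have scans on both sides.
2. Plot the first band's maximum against excitation energy. If it now lies around 9.34 to 9.44 eV on resonance and the discrepancy disappears, you have the cause.
3. If an offset remains, compare successive off-resonance scans for drift, and check whether the published values are maxima, centroids or origins.

Without suitable reference scans, overlay each isolated valence band on its off-resonance counterpart at every excitation energy and choose the one whose shape changes least. Set its main peak's kinetic energy to the photon energy minus that same peak's off-resonance binding energy. If no band is stable, you need a calibrant gas. Locating the first band's origin from fixed spacings or its leading edge is unreliable, because core excitation can break symmetry and activate new modes.

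Next time, mix a little neon or argon with the benzene so that the calibrant experiences the same potentials in every scan.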